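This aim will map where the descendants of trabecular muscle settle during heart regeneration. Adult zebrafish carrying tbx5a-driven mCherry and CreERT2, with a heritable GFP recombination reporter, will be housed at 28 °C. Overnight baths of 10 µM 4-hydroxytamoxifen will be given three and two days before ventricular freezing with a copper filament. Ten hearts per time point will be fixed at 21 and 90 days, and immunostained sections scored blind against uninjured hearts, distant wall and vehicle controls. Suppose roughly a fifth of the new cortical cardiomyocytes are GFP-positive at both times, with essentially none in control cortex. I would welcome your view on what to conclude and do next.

Let's imagine that we conclude trabecular cells become cortex, and turn out to be wrong despite clean controls. Vehicle hearts cover drug-independent recombination, provided they were injured too. Uninjured hearts and distant wall cover labelling of resting cortex. What none of them sees is a cortical cell that switches on tbx5a beside the wound while 4-hydroxytamoxifen is still present.

For that to explain our result, we need two things together. Cortical cells must induce the driver strongly enough to accumulate CreERT2, and enough drug must remain to activate it. The last bath ends roughly a day and a half before injury, and induction would probably add another day or more. The drug is lipophilic, so traces may persist, but we are giving the active compound without an oil depot to a small fish that then sits in clean water. We also have no evidence here of cortical induction. Some late labelling is possible, but accounting for a fifth of the new cortex is a substantial demand.

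Could a few cortical cells labelled beforehand have expanded instead? With essentially none in control cortex, we would expect occasional large clones and many negative hearts. A similar contribution across hearts would make that unlikely.

So we conclude that tbx5a-positive trabecular cardiomyocytes most likely contribute to regenerated cortex, and that their contribution is present by 21 days and persists to 90. The fifth may be an underestimate because recombination is incomplete, so we should measure trabecular labelling efficiency before assigning the remainder to another source. Next, we ask whether these cells have changed identity, by checking that GFP-positive cortical cells lose mCherry and trabecular markers such as nppa while acquiring cortical markers and morphology. Early border-zone sections would show the transition and any cortical driver activity, and one cohort with a two-week washout would confirm the timing argument.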